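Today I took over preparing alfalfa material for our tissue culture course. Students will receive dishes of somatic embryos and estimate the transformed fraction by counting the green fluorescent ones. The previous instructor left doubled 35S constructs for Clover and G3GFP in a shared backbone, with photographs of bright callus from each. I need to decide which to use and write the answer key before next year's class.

I should grow both constructs through to embryos and plantlets before choosing one. The key will equate dark with untransformed, and callus photographs cannot justify that. Cotton shows why: its G3GFP callus is bright but the embryos are pale, although Clover and sfGFP keep glowing in an otherwise identical construct. Doubled 35S can work strongly in those embryos at four months, so I would question the protein before replacing the promoter.

I will raise several independent lines of each, plus empty-vector controls. Using the classroom microscope at unchanging settings, I will measure callus, equally developed embryos and young leaves. After subtracting each tissue's control value, I will divide G3GFP by Clover. A fall across lines after differentiation would implicate G3GFP, while shared fading would send me to the promoter or tissue. PCR and a western blot will show whether dim material carries the gene and makes the protein.

Alfalfa may behave differently. The cotton pattern is a qualitative one from a single cultivar, and G3GFP serves well in other crops, so my own embryos will decide.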